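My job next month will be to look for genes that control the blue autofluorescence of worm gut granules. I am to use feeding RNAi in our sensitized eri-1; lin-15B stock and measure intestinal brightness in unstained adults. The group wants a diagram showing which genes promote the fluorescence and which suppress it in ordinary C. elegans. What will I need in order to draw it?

A knockdown can push a granule signal in opposite directions in enhanced and wild-type worms. That happens for some Nile red hits between eri-1(mg366) and N2, though many just lose strength. I can't say whether my double mutant and autofluorescence behave that way, so I need to check.

I'll put my hits through four biological replicates in N2 and plot the strains against each other as log fold changes from their respective vector controls. Anything that clearly crosses zero gets repeated in both strains at once, with common bacterial cultures, matched stages, empty vector and a control known to reduce autofluorescence. I'll also watch for arrest and injured guts.

Why would a knockdown reverse at all? The cause isn't known. Enhanced RNAi might remove more of the target or reach resistant tissues such as neurons, but the strain's own physiology or variation between runs might explain it instead.

I'll draw arrows wherever the strains agree. A gene that still reverses in healthy animals gets both results listed, and no arrow until I have mutant or rescue evidence.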